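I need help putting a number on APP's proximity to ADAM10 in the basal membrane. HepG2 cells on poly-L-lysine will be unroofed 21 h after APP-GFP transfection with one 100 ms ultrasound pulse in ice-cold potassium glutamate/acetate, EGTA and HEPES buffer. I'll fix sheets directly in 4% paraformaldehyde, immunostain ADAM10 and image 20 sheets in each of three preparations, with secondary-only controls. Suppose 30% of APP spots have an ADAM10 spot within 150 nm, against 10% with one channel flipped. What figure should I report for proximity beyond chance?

Your subtraction depends on whether the preparation moves the proteins and whether the flip fairly represents chance. Poly-L-lysine holds the outer face of the membrane and could influence its organisation, but it would have to gather APP and ADAM10 at the same sites to create this excess, and there is no particular reason to expect that. The pulse is brief, and the cold glutamate/acetate and HEPES buffer is a mild substitute for cytosol. EGTA suppresses calcium-triggered proteolysis and lipid scrambling. It may also bind ADAM10's catalytic zinc, but with immediate fixation there is little time for any of this to rearrange the spots.

Paraformaldehyde does not immobilise every membrane protein, so the staining antibodies could draw some ADAM10 into tighter clusters. To triple the chance rate, however, they would have to move it preferentially towards APP. You detect APP through GFP, so no antibody is bridging the two, and substantial false pairing is unlikely after thorough fixation. Your secondary-only controls cover nonspecific secondary binding.

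Flipping preserves spot number and size, but would underestimate chance if it placed many spots over bare glass. Explaining all of your excess that way would require about two thirds of them to land off the membrane. Using regions wholly inside each sheet removes that concern.

I would report 20 percentage points above chance: 30% of APP-GFP spots lie within 150 nm of ADAM10, against 10% expected, a threefold enrichment. Calculate the difference per sheet and give the mean and spread of the three preparation means. If you want to allow for truly associated spots that would also have coincided by chance, (30 − 10)/(100 − 10) gives about 22%, which should be labelled as that normalised estimate. The figure describes proximity of overexpressed APP-GFP spots in the basal membrane, as 150 nm is too far to establish binding.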